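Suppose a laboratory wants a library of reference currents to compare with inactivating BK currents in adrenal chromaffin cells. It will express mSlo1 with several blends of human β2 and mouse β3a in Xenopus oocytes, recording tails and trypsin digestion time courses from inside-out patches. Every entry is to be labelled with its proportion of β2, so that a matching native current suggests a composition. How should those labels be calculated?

The usual label is Q2/(Q2 + Q3), from the injected amounts of β2 and β3a, and it overstates the β3a in the channels. Any native current matched to that entry would inherit the error.

A patch reports only incorporated subunits. Let β2 contribute in proportion to aQ2 and β3a in proportion to bQ3, where a and b are their effectiveness per unit of cRNA. The β2 share is aQ2/(aQ2 + bQ3). Dividing through by b and writing s = a/b gives

p = sQ2/(sQ2 + Q3).

For this pair coexpressed in oocytes, s is around six, however well β3a performs alone. A blend containing 20% β2 cRNA thus yields roughly 60% β2 in channels.

Build the library at β2:β3a ratios of 1:4, 1:8, 1:12 and 1:24, with equal weights of β2 and α, unchanged stocks and a single oocyte batch. Include each subunit alone to supply the endpoints and digestion time constants. For each assembly model considered, fit all the blends' digestion curves jointly, sharing one s. Label the reference currents with the p values from the best-fitting model.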